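Dear Mara,

A test that needs something beyond the activity you care about will miss real cases. Plant virologists meet this when they detect infection by sequencing the small RNAs that plants cut from viruses. Thoroughly infected samples can look clean, possibly because the plants' cutting response is weak. Testing directly for viral RNA exposes the omission. Now for your plan.

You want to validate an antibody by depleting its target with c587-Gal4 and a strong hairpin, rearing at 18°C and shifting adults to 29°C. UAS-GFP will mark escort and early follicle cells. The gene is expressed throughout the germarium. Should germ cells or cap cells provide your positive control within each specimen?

You would be certifying cells as untouched through an indirect signal, and such signals can fail while the activity continues. Like the virologist's small RNAs, fluorescence must accumulate to be noticed, whereas silencing probably needs less Gal4 activity. Your positive control could fade, and you might reject a good antibody as erratic.

Choose germ cells. With c587, RNAi reaches cap cells despite their lack of visible GFP, even after cool rearing. Expect lower staining in cap, escort and early follicle cells, and unchanged staining in the germline. Process flies without the hairpin alongside, and compare each cell type with its own counterpart.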